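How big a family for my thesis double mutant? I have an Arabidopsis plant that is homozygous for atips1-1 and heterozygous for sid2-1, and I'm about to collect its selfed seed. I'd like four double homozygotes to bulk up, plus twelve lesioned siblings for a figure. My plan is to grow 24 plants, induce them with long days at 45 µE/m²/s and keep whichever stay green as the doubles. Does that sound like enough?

Grow about 80 plants, and choose your double homozygotes by PCR. One copy of sid2-1 prevents visible lesions in atips1-1, even though the mutation is normally recessive. Your family will be about three quarters clean, so 24 plants would give around six lesioned siblings where you expected eighteen. Only a third of the green plants would be doubles.

Here is how to set it up.

First, size the family for the figure. To get k lesioned plants with about 97.5% confidence, choose N so that Np − 2√(Np(1−p)) is at least k. With p = 0.25 and N = 80, that is 20 − 7.7, just over your twelve. Sow extra to cover seeds that fail to germinate.

Second, raise atips1-1 single mutants with the family, at the same age and under the same lamps and day length. Give everything two weeks on half-strength MS in 12-hour days, followed by at least a week on soil in 8-hour days. Don't leave them much longer than you need to, as you will get fewer lesions on older plants.

Third, move to 16-hour days, holding 21°C and 45 µE/m²/s through both soil stages. Look for lesions about four days later. Should the single mutants stay green, sort out the induction before you score anything else.

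Fourth, tag the clean plants and genotype them at SID2. You should have about 60, of which about 20 will be doubles. The same formula with p = 1/3 shows that testing 30 clean plants is enough to find four with that confidence, and you can stop once you have them.

The remaining clean plants are mostly heterozygotes that look just like the doubles but will throw lesioned offspring. Photograph your twelve lesioned siblings, and bulk seed separately from four PCR-confirmed homozygotes.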